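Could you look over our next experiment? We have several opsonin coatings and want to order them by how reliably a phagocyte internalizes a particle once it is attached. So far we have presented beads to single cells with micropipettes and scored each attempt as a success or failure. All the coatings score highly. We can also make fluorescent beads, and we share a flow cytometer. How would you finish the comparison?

I would move the ranking into shaken suspensions, because hand delivery can flatter a weak opsonin enough to erase real differences. Save the pipettes for studying how engulfment proceeds.

Match coating densities and keep uptake below saturation. After incubation, put samples on ice and give half of each an external quencher. Measure background-subtracted mean bead fluorescence across all phagocytes, quenched (Q) and unquenched (U), rather than percent positive. Obtain the same ratio, r, from free beads. Order the coatings within each donor by the protected fraction, (Q/U − r)/(1 − r).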